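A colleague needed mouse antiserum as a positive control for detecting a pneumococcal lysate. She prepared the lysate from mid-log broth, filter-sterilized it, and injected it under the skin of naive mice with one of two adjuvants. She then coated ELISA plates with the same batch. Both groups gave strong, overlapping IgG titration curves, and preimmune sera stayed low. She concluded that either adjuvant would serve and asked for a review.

Her coating is appropriate. Overlapping results on broth lysate deserve a second look when the antibodies were induced by nasal carriage. Colonizing pneumococci grow in biofilms, so broth cells may supply too little of the antigens the host encountered. In that setting, one would also coat with biofilm lysate from a good biofilm former before accepting a null result.

These mice, however, received a sterile broth lysate, and that very batch is on the plate. The material that raised the antibodies matches the material that detects them, and it is also what the antiserum is meant to recognize. Growing biofilms would not help her choose an adjuvant.

She should finish the analysis in the ordinary way. She can subtract blanks, determine each mouse's endpoint titer using a common cutoff, and compare log titers between groups, reporting the ratio of geometric means with its confidence interval. Overlap alone does not prove the adjuvants equivalent, but both produced the strong antiserum she needs. She can go ahead with whichever is gentler on the animals.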